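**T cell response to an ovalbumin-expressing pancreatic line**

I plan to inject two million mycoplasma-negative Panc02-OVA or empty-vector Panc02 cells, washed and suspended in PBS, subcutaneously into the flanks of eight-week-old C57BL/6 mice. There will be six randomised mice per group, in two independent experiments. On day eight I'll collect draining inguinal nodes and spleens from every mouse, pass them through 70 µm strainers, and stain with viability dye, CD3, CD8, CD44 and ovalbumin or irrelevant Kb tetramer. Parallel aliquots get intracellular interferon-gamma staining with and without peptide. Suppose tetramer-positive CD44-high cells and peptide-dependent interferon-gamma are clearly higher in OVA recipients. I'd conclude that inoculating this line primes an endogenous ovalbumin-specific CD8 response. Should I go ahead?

The main question is whether anything other than priming against ovalbumin could produce both of your readouts. Cultured cells can carry bovine serum proteins that provoke responses in mice, but washing reduces these, and the empty-vector cells share them along with vector and Panc02 antigens. Injection injury is also matched, PBS adds no adjuvant, and you have excluded mycoplasma.

Some injected cells will die and release ovalbumin for cross-presentation, so a day-eight response need not reflect an established tumour or direct presentation by Panc02. That would matter for a claim about mechanism or tumour control. You are claiming only that inoculation primes a response, which includes this route. Likewise, early rejection of the OVA line would not bias your sample, because you collect from every mouse regardless of tumour take.

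On the staining side, some CD8 antibody clones increase nonspecific Kb tetramer binding, while others weaken real binding, and anti-CD3 can also interfere. The irrelevant tetramer and empty-vector recipients would expose false binding, and weakened staining would not create the difference you describe. Tetramers can stimulate T cells, and peptide stimulation lowers surface T cell receptor, but using parallel aliquots keeps the two assays from disturbing each other. Straining avoids enzymatic loss of surface markers, and the viability dye excludes sticky dead cells.

Ovalbumin carried over in the node suspension could stimulate some cells in culture, but this would appear in the wells without peptide. A standard restimulation of a few hours is also too short to turn rare naive cells into a substantial interferon-gamma-producing population. With no transferred T cells, the responders must be endogenous, and day eight is a sensible time to find them.

I would go ahead as planned. If both readouts are clearly higher in OVA recipients, I am confident that the risk of a misleading result is low and that your conclusion holds as worded.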